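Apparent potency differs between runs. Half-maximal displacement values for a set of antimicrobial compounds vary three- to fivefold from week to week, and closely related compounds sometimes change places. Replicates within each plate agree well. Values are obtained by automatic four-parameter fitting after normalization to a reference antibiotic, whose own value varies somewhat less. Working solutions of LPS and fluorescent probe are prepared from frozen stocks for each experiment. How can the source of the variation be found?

The LPS working solution is my first suspect, because its aggregation state, and hence the number of accessible binding sites, changes with thawing and mixing. However, that should mostly shift compounds together, so the changes in rank suggest a contribution from fitting or compound handling. Normalizing to the reference corrects the signal scale, but not shifts in potency.

Start by overlaying the existing raw curves and comparing the probe-only signal, the quenched baseline and the reference plateau across weeks.

- If the degree of quenching varies and potencies move together, suspect the LPS or its ratio to probe. Use single-use aliquots from one lot, with a fixed routine of warming, vortexing and about ten minutes of bath sonication. Protect the probe from light and check its concentration by absorbance.
- If the curves overlap but the fitted values differ, the fit is responsible, usually because a plateau is missing. Extend the concentration range if the curve is still rising, fix the bottom to the vehicle control, and compare the concentrations giving 50% of the reference response. Surfactant-like monoamines can give curves that turn downward above their MIC, possibly because mixed micelles with LPS quench the probe. Report any such points but fit only the rising portion, without treating the peak as a plateau.
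- If individual compounds shift independently, suspect dilution errors, precipitation or adsorption. Dissolve stocks completely, use low-binding plastics and keep the solvent concentration constant.

Then run one crossed experiment on a single day. Test three independently prepared LPS solutions against two probe preparations, using the reference and two compounds that have changed places. Use the same compound dilutions throughout, and add a second, independent dilution series for one combination. Whichever factor reproduces the weekly spread is your source. Your current replicates probably share all these preparations, so their agreement says little about them.

If everything agrees that day, look at buffer pH, temperature, incubation time and stock age between runs. Should some variation remain, compare compounds on the same plate and report potency relative to the reference as a geometric mean of at least three independent runs. Close analogues differing by less than about twofold may simply be tied.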